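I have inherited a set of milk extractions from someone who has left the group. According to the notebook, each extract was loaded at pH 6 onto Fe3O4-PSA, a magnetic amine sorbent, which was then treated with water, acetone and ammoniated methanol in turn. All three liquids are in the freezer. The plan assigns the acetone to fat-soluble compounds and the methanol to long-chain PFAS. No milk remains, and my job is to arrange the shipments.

I need to reserve the acetone for the PFAS laboratory before anyone uses it up. The plan would suit a weak anion-exchange cartridge, where PFAS stay bound until ammonia arrives. These particles seem to hold them partly by hydrophobic attraction, and half a minute in plain acetone releases them. The methanol probably contains just the leftovers, so a negative result from it would tell me little.

The fat-soluble compounds are probably in the acetone too. I must either split it between the analyses or, if there is too little, ask which has priority. The PFAS portion will travel in polypropylene, with no fluoropolymer in the caps or packaging.

This distribution is an inference from one laboratory's particles, so I will keep every tube and repeat the sequence on blanks and on spiked and unspiked milk. I will add labelled standards after elution, so they cannot mask losses. For each fraction, recovery is 100 × (found − unspiked) / added, adjusted for the aliquot. That will show whether the other tubes are worth paying to analyse.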